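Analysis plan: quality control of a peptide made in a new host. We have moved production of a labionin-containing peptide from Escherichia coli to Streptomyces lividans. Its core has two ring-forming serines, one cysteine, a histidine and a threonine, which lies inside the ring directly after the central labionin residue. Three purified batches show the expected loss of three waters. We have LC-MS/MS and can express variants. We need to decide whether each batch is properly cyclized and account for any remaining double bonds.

We will not reject a batch merely because it adds thiol. Although the neighboring quaternary carbon looks protective, labionin formation can strongly activate the threonine-derived dehydrobutyrine (Dhb), probably by distorting it. Counting every adduct as leftover dehydroalanine (Dha) could therefore condemn good material.

1. We will establish cyclization independently, requiring no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the ring. Hydrolysis, derivatization and LC-MS will distinguish labionin from lanthionine plus Dha, which has the same mass. These results will decide acceptance.

2. We will make a linear control by replacing the ring-forming serines and cysteine with alanine, and confirm that its threonine is dehydrated. We will not mutate the threonine, since that can redirect cyclization to lanthionine.

3. We will ensure that Dhb is free. Some synthetases add histidine to it without changing the mass, so we will include a histidine-to-alanine variant. This also tests whether any activation depends on histidine.

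4. We will incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, and measure the +78.01 Da adduct at one and five hours. Forcing conditions could hide the difference between cyclic and linear forms.

5. Assuming similar ionization, we will calculate f = adduct/(adduct + unreacted) and check that k = −ln(1 − f)/t agrees between time points.

Activated Dhb may be about a third labeled at one hour and mostly labeled at five, while the linear control may show nothing. A single, steadily growing adduct on verified labionin will be reported as consistent with activated Dhb. Partial early labeling need not mean a mixture, and absent labeling will not exclude Dhb.

The evidence for these expectations is limited to one scaffold, so our own linear control will determine whether they hold here.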